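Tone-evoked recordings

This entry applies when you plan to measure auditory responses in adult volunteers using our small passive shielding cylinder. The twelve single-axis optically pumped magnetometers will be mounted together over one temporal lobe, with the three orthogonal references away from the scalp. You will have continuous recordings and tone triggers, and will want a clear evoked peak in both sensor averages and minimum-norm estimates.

Run every dataset with and without first-order homogeneous field correction (HFC), and choose by signal-to-noise ratio (SNR), even if the peak gets smaller. For the median nerve N20m on this kind of rig, HFC takes away about half the sensor amplitude while generally improving sensor and source SNR. Picking the larger waveform would discard that benefit. A gain is not established for auditory responses, so your own comparison must decide.

1. Notch out mains frequencies and band-pass the data to limit hum and drift. A 3–150 Hz band works for the N20m, but check that it suits your auditory component.
2. Remove bad channels, because a fit across the array would spread their noise into good ones.
3. Regress out the three references to remove the interference they track. Continue even if the traces look clean, since the N20m benefit occurs on top of regression.
4. Apply first-order HFC to one copy. It subtracts anything resembling a uniform field, including brain signal, so it helps when noise falls proportionally more. It uses up three spatial dimensions, whereas second order would take eight from an already small array.
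5. Epoch, average and reconstruct both copies with the same channels, trials and inverse method, so that any difference is due to HFC.
6. Compute SNR as |peak mean − baseline mean| / baseline standard deviation, which weighs lost signal against lost noise. The N20m settings are 300 trials, a 3 ms peak window and a baseline from −0.2 to −0.1 s. Confirm that the windows fit your response and tone timing.
7. Note each volunteer's highest SNR among sensors and among source regions, and where each occurs. Look for sites consistent with auditory cortex across the group, because individuals vary. These sites also depend on noise, so do not quote them as localisation accuracy.
8. Keep HFC if SNR generally rises and peaks at plausible sites, even at half the amplitude. Report both analyses if results are mixed. Otherwise, leave HFC out.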